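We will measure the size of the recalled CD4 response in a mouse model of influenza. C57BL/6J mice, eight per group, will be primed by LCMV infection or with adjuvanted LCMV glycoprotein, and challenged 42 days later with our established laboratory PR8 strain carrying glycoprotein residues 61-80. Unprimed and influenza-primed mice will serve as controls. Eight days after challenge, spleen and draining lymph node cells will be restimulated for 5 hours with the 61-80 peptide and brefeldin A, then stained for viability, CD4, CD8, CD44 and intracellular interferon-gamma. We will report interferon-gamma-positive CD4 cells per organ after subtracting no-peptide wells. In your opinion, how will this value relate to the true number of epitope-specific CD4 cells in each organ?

Intracellular cytokine staining counts cells that make a chosen cytokine during a brief encounter with peptide. Brefeldin A traps the interferon-gamma inside its producer, and five hours is too short for meaningful division. Subtracting no-peptide wells removes background production. The assay therefore detects the epitope-specific cells that survive preparation and make interferon-gamma on demand.

The 61-80 peptide also contains a CD8 epitope, so could CD8 responders distort the count? They are stained separately and fall outside the CD4 gate, and brefeldin A limits cytokine release that might activate bystanders. CD8 memory could alter viral clearance and hence how far the CD4 cells expand in the mouse, but that would change the true and measured numbers together. It does not undermine this measurement.

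I expect the value to track the true number but fall below it. Th1 effectors will be detected well, whereas many follicular helper, regulatory and less differentiated cells will make little or no interferon-gamma. Losses during tissue processing and restimulation add to the shortfall.

The detected fraction need not be constant. LCMV infection strongly favours Th1 memory, while adjuvanted protein generally gives a less Th1-polarised population, so the undercount will probably be larger after protein priming. It may also be larger in the draining node, where follicular helpers are plentiful. Reported as interferon-gamma-producing, epitope-specific CD4 cells per organ, the value is a sound measure of the Th1 recall response and a lower bound on the total.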